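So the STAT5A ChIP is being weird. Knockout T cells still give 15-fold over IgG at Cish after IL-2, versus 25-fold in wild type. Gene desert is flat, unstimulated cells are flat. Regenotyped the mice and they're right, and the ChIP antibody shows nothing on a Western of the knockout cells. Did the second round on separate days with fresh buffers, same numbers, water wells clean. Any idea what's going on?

Your antibody is most likely picking up STAT5B. It is over 90% identical to STAT5A, is still present in the knockout, and binds the same Cish sites after IL-2. A blank Western doesn't exclude this, because an antibody can distinguish denatured proteins yet recognize both in crosslinked chromatin. Your controls argue well against contamination or sticky chromatin.

I'd work through it in this order:

1. Check the immunogen. STAT5A and STAT5B differ most at the extreme C terminus, so an antibody raised elsewhere is particularly suspect.

2. IP from IL-2-stimulated knockout cells under your ChIP conditions, reverse the crosslinks by heating in sample buffer without proteinase K, and blot with a STAT5B-specific antibody. A band near 90 kDa that is absent with IgG would largely settle it.

3. Repeat the ChIP with an antibody against the unique STAT5A tail, running a STAT5B ChIP alongside. Use both genotypes, with and without IL-2, and add a second target such as Socs2 or Il2ra. A specific STAT5A antibody should fall to about IgG levels in the knockout.

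4. If you find no STAT5B, look at how the allele was made. Some knockouts leave a truncated protein that still binds DNA, and the mice would genotype correctly. Your blank Western makes this less likely, but check the whole membrane for smaller bands and run RT-PCR across the retained exons. A residual product would mean you need a complete deletion.

Compare percent input as well, since small shifts in IgG Ct move fold enrichment a lot. Don't subtract 15 from 25 to estimate the STAT5A contribution, because STAT5B may occupy more sites when STAT5A is gone.

If no antibody passes the knockout test, you can report the data as STAT5 binding once cross-reactivity is confirmed. If the distinction is essential, express tagged STAT5A at near-endogenous levels in knockout T cells and ChIP the tag.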